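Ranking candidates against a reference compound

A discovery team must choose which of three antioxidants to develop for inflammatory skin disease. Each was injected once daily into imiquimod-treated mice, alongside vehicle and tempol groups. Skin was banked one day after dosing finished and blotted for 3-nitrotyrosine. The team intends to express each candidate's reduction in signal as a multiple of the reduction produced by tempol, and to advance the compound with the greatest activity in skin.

A ranking from these blots could discard active compounds and inflate others by dividing by a reference effect near zero. Tempol's suppression of skin 3-nitrotyrosine is present at 30 minutes and gone by 24 hours, even when lesions improve. Any short-acting candidate may behave similarly, so day-old samples tend to reward persistence.

Rebuild the comparison with tempol skin collected 30 minutes after injection. Since that interval has only modest support and may not be the peak, pilot every compound early, partway through the dosing interval and just before redosing. Give each time its own vehicle group, equalize the delay since cream application, stagger injections and snap-freeze promptly. Blot about 50 µg of protein extracted with 2% SDS and protease inhibitors, and normalize complete lanes to GAPDH.

After confirming that disease elevates the signal over healthy skin, calculate suppression at each time as 1 − (treated mean ÷ matched vehicle mean). Rank early activity and persistence separately, and weigh both against improvement in disease before advancing a candidate.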